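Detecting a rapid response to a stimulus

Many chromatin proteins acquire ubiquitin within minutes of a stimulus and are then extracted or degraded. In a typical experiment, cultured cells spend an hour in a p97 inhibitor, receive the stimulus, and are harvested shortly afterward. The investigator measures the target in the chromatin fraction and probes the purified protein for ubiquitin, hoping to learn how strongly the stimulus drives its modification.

The inhibitor arrives an hour before the stimulus. During that interval, uncleared conjugates probably absorb the free ubiquitin needed for the response, as with proteasome inhibitors. Suppression can then outweigh trapping, leaving more target on chromatin with less ubiquitin attached.

Begin instead with an early, inhibitor-free time course, using denaturing lysis and nuclease. Express ubiquitin per recovered target relative to unstimulated vehicle. The evidence covers few proteins and laboratories report differing outcomes, so check each system by comparing pretreatment with vehicle in both resting and stimulated cells.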